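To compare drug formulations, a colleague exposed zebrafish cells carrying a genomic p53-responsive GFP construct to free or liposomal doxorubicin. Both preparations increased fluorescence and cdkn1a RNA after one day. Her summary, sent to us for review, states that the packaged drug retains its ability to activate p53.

Such signals can arise by two routes. DNA breaks activate p53, while nucleosome disruption can activate integrated reporters without it. Doxorubicin causes both, and at least one intercalator also induces endogenous targets without p53, so the RNA cannot decide between them.

She should measure both signals in matched normal and p53-deficient cells, with etoposide as a DNA-damaging control that spares histones. Provided etoposide induces GFP only in normal cells, a formulation's response is p53-dependent if deficiency abolishes it. The evidence comes from human cells and is inconsistent between labs, so she should verify it in fish.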